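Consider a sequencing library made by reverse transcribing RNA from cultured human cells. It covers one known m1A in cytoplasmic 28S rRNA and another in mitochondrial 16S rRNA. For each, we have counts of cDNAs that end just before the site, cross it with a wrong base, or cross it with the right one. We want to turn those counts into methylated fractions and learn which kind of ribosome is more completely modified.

Let a be the fraction of reads covering the 3′ neighbour that end there. The remaining 1 − a cross the site, and a fraction m of those mismatch. The visible fraction is therefore s = a + (1 − a)m.

Now let f be occupancy and p the probability that a methylated template causes either event. Otherwise it receives the correct T and looks unmodified. With background removed and stopped and read-through cDNAs recovered equally, s = fp. Since p cannot exceed one, s ≤ f ≤ 1.

For two sites, s₁/s₂ = (f₁/f₂)(p₁/p₂). Reading this as an occupancy ratio requires p₁ = p₂, which even similar flanks would not guarantee. A severalfold difference in p could reverse the ranking at any sequencing depth. A matching oligonucleotide supplies only its own p.

We thus need a second measurement. Isolate a single-site fragment of each rRNA from the same preparation and perform nucleoside LC-MS with an isotope-labelled standard. Then f = (m1A/A) × adenosines per fragment. Compare these values, allowing roughly 10% error. Evidence on how widely p varies is sparse, but p = s/f checks it for your sites and protocol.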